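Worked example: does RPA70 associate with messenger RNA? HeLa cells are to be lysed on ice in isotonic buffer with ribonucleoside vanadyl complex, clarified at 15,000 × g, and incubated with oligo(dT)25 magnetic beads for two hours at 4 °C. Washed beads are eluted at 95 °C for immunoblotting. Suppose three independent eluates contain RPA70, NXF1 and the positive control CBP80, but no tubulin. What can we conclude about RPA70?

The intended reading is that oligo(dT) captures poly(A) RNA and that proteins in the eluate arrived on that RNA. However, the beads are themselves coated with single-stranded DNA, and RPA70 is the main DNA-binding subunit of the cell's principal single-stranded DNA-binding protein. RPA binds with roughly nanomolar or tighter affinity, favours pyrimidines and readily occupies a 25-nucleotide tract. Its affinity for RNA is much weaker.

This alternative could explain the entire band. RPA is abundant in soluble extracts, much of the oligo(dT) will remain unpaired, and two hours in isotonic buffer allows ample binding. Heating to 95 °C then releases protein however it was held. CBP80 and NXF1 support successful mRNP capture, and absent tubulin argues against general carry-over, but none of these controls tests direct binding to the DNA.

The result therefore does not show that RPA70 associates with mRNA. Direct capture by oligo(dT) is the likeliest explanation. A useful test is to digest lysate with RNase, omitting vanadyl complex, before capture: CBP80 should disappear, whereas RPA70 is expected to persist. Positive evidence would require another approach, such as UV crosslinking in cells followed by denaturing capture, with an uncrosslinked control and RNase elution.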